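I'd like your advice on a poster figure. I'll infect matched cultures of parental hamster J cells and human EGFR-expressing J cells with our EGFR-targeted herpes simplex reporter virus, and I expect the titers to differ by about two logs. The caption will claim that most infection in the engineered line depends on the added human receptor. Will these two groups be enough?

Yes. Blocking controls become necessary when you call the parental signal nonspecific, since this virus has a cetuximab-sensitive route into J cells, probably hamster EGFR. Your caption claims only that the added receptor drives most infection, and a hundredfold difference supports that however the parental cells become infected.

Use equal cell numbers, the same inoculum and the same harvest time, with independent repeats. Plot both titers and their ratio, label the control "parental J cells," and go ahead with your two groups.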